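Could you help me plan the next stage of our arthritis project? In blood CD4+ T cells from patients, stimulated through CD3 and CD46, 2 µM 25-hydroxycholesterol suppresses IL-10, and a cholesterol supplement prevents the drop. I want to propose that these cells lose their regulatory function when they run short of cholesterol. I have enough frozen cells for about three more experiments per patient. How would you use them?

Give priority to repeating the rescue with an RNA readout. Your proposal assumes that synthesis stays shut down in supplemented cells, yet cholesterol can release SREBP-2 targets from repression by 25-HC.

1. Divide each patient's cells among vehicle, 25-HC, supplement and 25-HC plus supplement, keeping your current formulation and timing. Measure IL-10 alongside LDLR, HMGCS1, FDFT1 and DHCR7. With ΔCt defined as target Ct minus housekeeping Ct, divide each 2^(−ΔCt) by that patient's vehicle result. Rescue despite low transcripts points to a bypass. Rescue with restored transcripts could equally reflect renewed synthesis or neutralised 25-HC, so it would not establish a shortage.

2. Inhibit the pathway another way, using atorvastatin doses around 5 µM with or without 250 µM mevalonate. Reversal by mevalonate supports a need for pathway activity. Mevalonate may fail against 25-HC, which represses later enzymes too.

3. Assay cellular cholesterol under both inhibitors. IL-10 may fall without a detectable change in the total, although the evidence is thin and concerns only statin.

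Wait for the first result before building the proposal around cholesterol shortage.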